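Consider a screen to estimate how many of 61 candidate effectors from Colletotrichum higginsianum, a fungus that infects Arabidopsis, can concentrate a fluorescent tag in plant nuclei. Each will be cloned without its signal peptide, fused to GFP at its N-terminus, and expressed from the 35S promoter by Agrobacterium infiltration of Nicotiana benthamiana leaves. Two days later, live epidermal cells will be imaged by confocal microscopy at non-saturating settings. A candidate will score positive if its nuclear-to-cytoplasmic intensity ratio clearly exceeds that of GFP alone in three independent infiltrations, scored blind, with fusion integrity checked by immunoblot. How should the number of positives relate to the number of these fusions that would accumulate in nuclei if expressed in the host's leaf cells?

The two numbers should be about the same. Using N. benthamiana in place of Arabidopsis would distort the count only if many fusions were transported or retained differently in the two species. However, importins, the Ran system and nuclear pores are strongly conserved among flowering plants, so a localisation signal that works in one generally works in the other. An occasional effector might depend on a host-specific binding partner, but that is unlikely to change the total much. The GFP comparison accounts for passive entry, and the immunoblot checks that the signal comes from intact fusions. The positives therefore give a good estimate of how many would accumulate in Arabidopsis leaf nuclei.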